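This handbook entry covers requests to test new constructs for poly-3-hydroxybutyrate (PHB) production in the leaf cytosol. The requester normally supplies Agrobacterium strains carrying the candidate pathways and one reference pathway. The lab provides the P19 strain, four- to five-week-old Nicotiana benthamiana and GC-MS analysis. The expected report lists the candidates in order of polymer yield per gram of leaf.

Cytosolic PHB accumulates much more slowly than transient expression rises. Leaves picked at the reporter peak, on days 3–5, may contain no detectable polymer.

1. Mix pathway and P19 strains equally at matching OD600, either 0.5 or 1.0. Infiltrate about ten biological replicates per construct, plus pathway-free controls to establish background.
2. Outline each infiltrated area so that you can find it again.
3. Re-infiltrate every area, controls included, on day 5 with identical, freshly grown mixtures. This supplies the genes again before expression fades.
4. Wait until day 13, then weigh and freeze about 100 mg per sample. Record injury, but do not harvest early merely because PHB might be toxic, since you may have nothing to measure.
5. Confirm that the reference exceeds both the controls and the quantification limit. An ordering of background signals is meaningless.

The separate contributions of the second infiltration and the longer wait are unknown. Retain both unless you have tested them, and move the harvest forward only after a pilot finds measurable polymer sooner.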